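# An S6K1 inhibitor and stress can silence the same kinase with opposite effects

Two treatments that shut down the same kinase can push a downstream readout in opposite directions. In unstressed PC3 prostate cancer cells, the S6K1 inhibitor PF-4708671 lowers acetylated tubulin with dose and time. It reduces phosphorylation of the kinase's substrate, S6, while raising S6K1's own activating phosphorylation at Thr389. In mouse embryonic fibroblasts, the chemical stressor sulforaphane also reduces phospho-S6, but it lowers Thr389 phosphorylation and raises tubulin acetylation. A fall in phospho-S6 therefore does not show that the drug has reproduced stress.

It is also tempting to assume that an inhibitor removes only catalysis, leaving the protein's other functions intact. But PF-4708671 changes the kinase's activity and phosphorylation together, so the drug alone cannot tell you which one matters. S6K1 knockdown lowers acetylation in PC3 cells too, yet this agreement does not prove that acetylation requires kinase activity, since both treatments could disrupt a non-catalytic function.

One possible explanation is that dephosphorylated S6K1 supports acetylation without catalysis, and the drug depletes that form. Alternatively, the drug lowers acetylation through lost catalysis or an off-target effect, while stress raises it by another route. Either way, the drug is not a stand-in for sulforaphane.

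In mouse embryonic fibroblasts, sulforaphane and serum deprivation each raise acetylation in normal cells but not in cells lacking both S6K1 and its relative S6K2. The drug's effect on acetylation isn't established outside PC3 cells or during stress, nor is it established that other S6K1 inhibitors share or avoid it. PF-4708671 remains suitable when you simply need to suppress S6K1 activity.

What to do:

- Judge inhibition by phospho-S6. Rising phospho-Thr389 does not mean that the drug has failed.
- Before using the drug as a stress mimic, compare it side by side with your stressor, each against its matched control, taking 10 µM drug for 3 hours as a starting point to adjust. Blot for phospho-S6 and for acetylated and total tubulin. If both treatments suppress phospho-S6 but acetylation diverges, the drug does not mimic that stress.
- When your question is about stress, try the stressor itself first and interpret the drug as a separate perturbation.

By default, expect PF-4708671 to lower tubulin acetylation in unstressed PC3 cells. In any system, plan without assuming that it mimics stress or spares S6K1's non-catalytic functions.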